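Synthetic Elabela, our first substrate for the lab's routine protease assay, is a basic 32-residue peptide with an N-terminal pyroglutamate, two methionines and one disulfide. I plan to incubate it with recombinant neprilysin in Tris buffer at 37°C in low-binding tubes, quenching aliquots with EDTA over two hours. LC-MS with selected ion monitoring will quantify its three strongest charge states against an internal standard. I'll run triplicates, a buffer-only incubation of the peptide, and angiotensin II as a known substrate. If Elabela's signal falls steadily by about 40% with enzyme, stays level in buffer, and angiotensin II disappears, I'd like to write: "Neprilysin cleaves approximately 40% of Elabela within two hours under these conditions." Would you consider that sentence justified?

I am measuring loss of intact Elabela, while the sentence claims both cleavage and the enzyme responsible. A basic peptide can stick to tubes, methionines can oxidize, and a disulfide can scramble, but a level buffer control rules these out as spontaneous causes. It doesn't cover whatever arrives with the enzyme.

Could neprilysin simply bind the missing peptide? Taking 10 nM enzyme and 5 µM peptide for illustration, binding removes only 0.2%. Ion suppression from the stock should be constant, so it wouldn't give a steady decline. Oxidation promoted by the stock remains possible, and an extra 16 Da would look just like cleavage when I monitor only the parent ions.

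Next I need the rate. At those concentrations, 40% loss is 200 turnovers per enzyme in two hours, or about 0.03 per second. That is slow enough for a contaminating protease at 0.3 mole percent, turning over ten times per second, to account for everything. Even a very clean recombinant preparation could contain that much, and Elabela's many arginines and lysines make it an inviting target for trypsin-like or furin-like enzymes. Neprilysin's enclosed active site also favors shorter peptides, so I can't assume it wins that competition. Angiotensin II disappearing shows that the preparation is active, without identifying what acts on Elabela. EDTA is too unselective to settle that either.

A selective neprilysin inhibitor would distinguish these cases, and fragments would establish cleavage. I would therefore add a parallel incubation with about 1 µM thiorphan and acquire full scans on the early and late aliquots. If thiorphan prevents the loss and fragments accumulate instead of oxidized parent, the sentence is justified. Until then, I would write only: "Intact Elabela signal fell by approximately 40% over two hours with the recombinant neprilysin preparation."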